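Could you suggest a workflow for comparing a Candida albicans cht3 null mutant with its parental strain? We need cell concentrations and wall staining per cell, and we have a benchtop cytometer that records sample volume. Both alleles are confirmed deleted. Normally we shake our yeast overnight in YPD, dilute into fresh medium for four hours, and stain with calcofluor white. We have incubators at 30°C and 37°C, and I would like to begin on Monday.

A quick run would make your mutant look both scarcer and brighter than it really is. In YPD broth its daughters remain attached, whichever incubator you choose, and the cytometer treats each group as a single event. With m cells per event, the concentration comes out about m-fold too low and their fluorescence is pooled. Discarding large events may leave an atypical minority, while sonication may not sever the septa. Stationary cultures cluster too.

The most valuable change is to your culture conditions, because this mutant appears to separate normally on a poor solid medium. Treat both strains as follows.

1. On Monday, pour Winge agar with 0.3% yeast extract, 0.2% glucose and 2% agar, all w/v. Streak at 6 pm and incubate at 30°C.
2. On Tuesday at 6 pm, after 24 hours, restreak on fresh Winge agar at 30°C. Also start the mutant in YPD broth as a clustering control.
3. On Wednesday at 8 am, after 14 hours, lift the cells into PBS, wash, and resuspend. Omit your four-hour outgrowth. Avoid liquid Winge too, as it is used to induce filaments.
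4. Look at a few hundred particles per sample and work out m = cell bodies/particles. You want mostly singles and budding pairs, with the mutant close to the parent. This preparation rests on sparse, qualitative evidence, so trust your microscope.
5. Count and stain. For fluorescence, gate singlets on forward scatter area versus width, then on side scatter area versus width, and check that both strains retain similar fractions. If clusters remain, measure individual cells in images.

Don't doubt your deletion when the plate-grown cells look ordinary; broth is where you demonstrate that phenotype. Staining differences can also be real in broth yet absent on plates, so give the medium and growth phase with each result.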